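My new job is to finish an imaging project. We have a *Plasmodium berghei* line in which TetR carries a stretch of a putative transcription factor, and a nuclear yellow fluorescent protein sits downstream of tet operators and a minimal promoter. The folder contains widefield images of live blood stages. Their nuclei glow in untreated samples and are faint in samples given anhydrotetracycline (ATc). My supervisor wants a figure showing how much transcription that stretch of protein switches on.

What would these nuclei look like if the stretch did nothing? Possibly just the same. TetR alone can drive expression in this species, and ATc dislodges TetR together with whatever it carries. The dimming could therefore be entirely the loss of TetR's own effect, and more images would never tell me. I need the excess over TetR alone.

1. Above all, I will build a TetR-only line matching the fusion in locus, promoters and reporter. Both must be single-copy integrants, since variable episome numbers would alter brightness. A scrambled stretch won't serve as this control, because scrambles can be active too.

2. I will add wild type for autofluorescence, a fusion line without operators to test operator dependence, and a constitutive reporter for scale.

3. I will blot for TetR to check that the two proteins are comparably expressed.

4. I will image every line at the same stage, with and without ATc, at fixed, unsaturated settings. Outlining nuclei with a DNA stain will keep dim parasites in the analysis.

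5. From untreated mean intensities, I will calculate fold activation as (fusion − wild type) / (TetR-only − wild type). Should TetR-only lie close to wild type, I will give fusion minus TetR-only instead. I will test the fusion against TetR-only with independent experiments as the replicates.

6. I will put ATc repression in its own panel, as a description of how well the switch works.

The legend can claim activation only if the fusion is significantly brighter than TetR-only. If they are comparable, it will say that the stretch makes no detectable contribution. If the figure is due before the control exists, it will describe ATc-repressible expression with the stretch's contribution undetermined.

I can't borrow a baseline value from elsewhere. The effect is known from a single reporter design and its mechanism is unexplained, so only our own control will show its size here.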